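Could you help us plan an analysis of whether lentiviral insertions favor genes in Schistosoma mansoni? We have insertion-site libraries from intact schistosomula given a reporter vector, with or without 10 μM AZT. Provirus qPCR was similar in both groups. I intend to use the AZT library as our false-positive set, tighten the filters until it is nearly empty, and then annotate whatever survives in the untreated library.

Matching signals like yours can arise because the vector integrates in both groups. In intact schistosomula, AZT can leave provirus undiminished, and so can nevirapine, which requires no activation. Filters tuned to empty your AZT library could therefore discard real insertions and distort the gene analysis.

Make a new negative control by heating DNase-treated vector at 65°C for two hours, and run it beside an equal active dose. Confirm that early and late cDNA fall to near background at 24–48 hours, and that active vector gives clearly more provirus with two retrotransposon anchor sets.

Filter every library identically: demand the vector end plus at least 30 uniquely mapped host bases at mapping quality 30, collapse duplicates, and merge sites within 250 bases. Base your main comparison with matched random positions on junctions where the terminal CA directly meets host DNA. Budget for losing roughly nine in ten candidates there.

Analyze the AZT sample separately. The evidence on drug insensitivity is narrow, and authentic junctions in that library would help check it.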